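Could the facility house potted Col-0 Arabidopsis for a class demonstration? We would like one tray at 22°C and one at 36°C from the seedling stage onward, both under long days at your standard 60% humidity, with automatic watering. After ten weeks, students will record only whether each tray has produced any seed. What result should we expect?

Missed weekend watering is the usual fear, but the automatic system covers that.

Your request does resemble a troublesome kind, in which heating also makes the air more drying and the combined damage is blamed on temperature. Above about 32°C, Arabidopsis in ordinary chamber air is likely to stall and may die, probably from water loss, whereas at 80% humidity or more it can make leaves at 36°C. That misleads anyone measuring growth or survival.

Your students, however, will score only seed, and plants kept at 36°C are sterile even in humid air. Dryness may well stunt or kill yours, but it can't change that answer. Expect seed at 22°C and none at 36°C. We'll book both trays at the standard 60%, with no added humidification.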